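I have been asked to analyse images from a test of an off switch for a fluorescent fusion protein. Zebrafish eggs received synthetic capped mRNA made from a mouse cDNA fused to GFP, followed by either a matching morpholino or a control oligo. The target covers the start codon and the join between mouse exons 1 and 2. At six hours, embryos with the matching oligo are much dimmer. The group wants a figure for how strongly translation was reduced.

Does this target ever exist in unspliced form here? With an endogenous transcript, a junction-spanning oligo can cause intron retention through roughly 12 matched bases, and one within an internal exon can cause skipping, even at the start codon. I would check both by RT-PCR. But our message was injected ready-made, without introns, so neither can happen to it.

I'll do the ordinary calculation. After subtracting the background of uninjected embryos, I'll divide mean morpholino fluorescence by mean control fluorescence for each clutch and report one minus that ratio as the translational knockdown.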